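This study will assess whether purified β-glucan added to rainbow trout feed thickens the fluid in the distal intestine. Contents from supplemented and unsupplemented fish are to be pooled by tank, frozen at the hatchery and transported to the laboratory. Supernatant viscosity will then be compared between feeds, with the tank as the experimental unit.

Supernatants from both feeds will be read, heated at 80°C for 10 minutes, cooled and reread. Thawed ileal supernatant from pigs fed barley extract barely exceeds its control until both are heated, when the difference becomes severalfold to nearly hundredfold. Because this is unconfirmed for trout and purified β-glucan, we adopt it as a starting procedure and will assay a few split samples fresh and stored. We will contrast heated groups, report unheated results too, and interpret as physiological only readings matching fresh, unheated contents.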